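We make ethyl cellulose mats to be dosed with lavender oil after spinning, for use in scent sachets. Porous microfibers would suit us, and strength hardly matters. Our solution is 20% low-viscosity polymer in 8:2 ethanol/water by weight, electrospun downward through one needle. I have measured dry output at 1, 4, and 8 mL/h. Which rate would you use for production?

Spinning of this solution worsens near 10 mL/h but can recover at 100–150 mL/h, so your measurements end too soon. At those rates, expect the cone to sit inside the needle and deliver porous, bead-free, more uniform fibers instead of wet spray.

With a fume hood and grounded collector, test 30, 60, 100, and 150 mL/h, persisting through sputtering and watching for pump stalls. Take the fastest reliably steady rate whose electron micrographs show separate, unbeaded fibers. This window comes from a single setup, so confirm it on yours.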